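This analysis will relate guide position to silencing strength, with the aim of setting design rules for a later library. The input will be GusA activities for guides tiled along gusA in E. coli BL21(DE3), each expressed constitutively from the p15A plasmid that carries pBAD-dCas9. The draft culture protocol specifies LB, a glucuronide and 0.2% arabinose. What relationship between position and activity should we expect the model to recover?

Under the draft protocol, we expect a compressed, uninformative relationship. Arabinose at 0.2% lowers GusA activity even without a guide, and normalization cannot recover the lost range. Without induction, the best guides still give about 100-fold knockdown.

We will therefore pilot several guides and a no-guide strain with and without arabinose, alongside a no-guide baseline lacking glucuronide. Fold knockdown will be no-guide activity divided by guide activity in the same medium, both corrected for cell density. Once good guides approach baseline uninduced, we will collect all model inputs without arabinose and fit log fold knockdown against position.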